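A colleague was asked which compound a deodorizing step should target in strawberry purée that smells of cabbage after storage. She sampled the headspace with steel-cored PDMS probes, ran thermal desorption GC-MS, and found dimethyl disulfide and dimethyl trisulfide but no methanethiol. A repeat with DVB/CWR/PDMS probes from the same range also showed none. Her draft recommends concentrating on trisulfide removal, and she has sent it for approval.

I would hold this recommendation. The second coating looks like independent confirmation, but both probes have steel cores, and such probes can miss methanethiol even at hundreds of µg/kg. The trisulfide peak may also be inflated, possibly severalfold. Oxidation on the metal is a plausible but unproven explanation. She could be targeting the wrong compound.

The essential change is the sampler. She should put 3 g of purée and internal standard in a 20 mL vial and seal it with a conditioned SPME thin film and one glass-jacketed PDMS bar held in the headspace. The vial should stand unstirred at 40 °C for 150 minutes, after which both devices go into the same desorption tube. Standards should be prepared in purée.

Not every laboratory sees the same behavior, so she should test the probes and the pair on purée given about 10 µg/kg of methanethiol and nothing else, alongside unspiked portions. A missing thiol peak would show that the earlier negatives were uninformative at that level, while extra polysulfide would point to conversion. She can choose the removal target after remeasuring with a sampler that passes.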